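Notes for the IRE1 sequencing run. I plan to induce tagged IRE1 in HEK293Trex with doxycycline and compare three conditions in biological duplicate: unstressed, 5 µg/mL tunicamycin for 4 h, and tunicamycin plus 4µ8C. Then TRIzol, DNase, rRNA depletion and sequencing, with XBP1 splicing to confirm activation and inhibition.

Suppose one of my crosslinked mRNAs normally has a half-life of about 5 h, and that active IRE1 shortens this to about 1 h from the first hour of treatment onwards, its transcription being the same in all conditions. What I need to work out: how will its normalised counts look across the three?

I am using a method built to compare the abundance of mostly intact transcripts. To reveal decay, it needs enough time for abundance to change, prompt removal of cleavage products, and a stable background for normalisation.

My first worry is that continuing transcription could refill the pool. With synthesis constant, though, cutting the half-life from 5 h to 1 h lowers the steady state to 20% of its starting level, and the gap to that level halves every hour. If fast decay starts an hour into treatment, I have three hours, giving 0.2 + 0.8 × 0.125 = 0.30. If it runs for all four hours, I get 0.25. Replenishment sets a floor, but it cannot hide this drop.

Could I still count the cut pieces? An rRNA-depleted library does not require a poly(A) tail, so persistent fragments would contribute reads. However, XRN1 and the exosome normally clear these unprotected ends quickly, and fragments would have to linger for an hour or more to blunt the result substantially. Normalisation should also hold, since most transcripts will change little in four hours and median-based scaling tolerates a minority that do.

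I therefore expect normalised counts of about 1 in unstressed cells, 0.3 with tunicamycin, and close to 1 with tunicamycin plus 4µ8C, given effective inhibition from the start. That is a roughly three- to fourfold fall, or a log2 change of about −1.7 to −2, which 4µ8C prevents. It should be clearly visible for a reasonably expressed mRNA.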